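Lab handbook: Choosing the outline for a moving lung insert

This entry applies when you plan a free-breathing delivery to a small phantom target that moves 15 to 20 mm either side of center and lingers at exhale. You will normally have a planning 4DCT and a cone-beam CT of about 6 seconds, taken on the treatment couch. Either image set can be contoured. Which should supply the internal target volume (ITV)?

1. Draw the ITV on the 4DCT maximum intensity projection. With this motion, a fast cone-beam envelope can shrink abruptly to roughly the target alone, omitting about two-thirds of the volume.
2. Verify it on the couch with a scan of about 60 seconds, because that can closely recover the full volume for regular motion in this range.
3. Register on the phantom body before comparing, so that target matching cannot hide a displaced envelope.
4. Reject any reduction supported only by the 6-second image, since a small outline does not establish small motion. Keep the 4DCT ITV.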